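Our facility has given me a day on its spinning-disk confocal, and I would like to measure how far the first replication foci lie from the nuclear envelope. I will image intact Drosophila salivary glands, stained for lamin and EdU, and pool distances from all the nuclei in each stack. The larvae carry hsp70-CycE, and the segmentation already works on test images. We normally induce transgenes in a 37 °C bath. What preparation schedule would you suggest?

Pooling only makes sense if the nuclei are at nearly the same stage, so reset that bath to 35 °C. At your normal setting they trickle into S phase, and your distances would blend initial foci with later ones. The explanation is thought to be variable recovery of transcription after the hotter shock, although neither that mechanism nor the exact best temperature is established.

Select larvae just short of pupation, whose glands have largely stopped endocycling. Heat them for 30 minutes, move them to room temperature and start a timer. Dissection at 70 minutes catches the leading nuclei. By 90, essentially all should be replicating, with the induced ones no more than about 20 minutes in. Give the glands 7 to 10 minutes in 4 µM EdU in PBS, then fix without a chase.

Before your booking, run a series at 60, 70, 80, 90 and 100 minutes with unheated siblings. Squash one gland from each pair, since banding is easier to judge in spreads. Adopt the earliest time giving nearly uniform early patterns, and exclude nuclei labeled only in thick bands and the chromocenter.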